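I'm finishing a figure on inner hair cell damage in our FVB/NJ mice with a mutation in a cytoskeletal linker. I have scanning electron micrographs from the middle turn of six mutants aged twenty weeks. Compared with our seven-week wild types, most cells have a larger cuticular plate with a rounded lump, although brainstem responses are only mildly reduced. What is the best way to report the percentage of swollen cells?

Hold off on that percentage until you have imaged the middle turn of twenty-week wild types, preferably littermates. Enlargement with a small knob can be normal in FVB/NJ by about four months, even with good hearing, so your seven-week reference could greatly inflate the count. This has been described in just one colony, and your littermates will show whether yours shares it.

At a fixed tilt, record area and lumps separately, and choose criteria that pass nearly all the new controls.

The genotypes may still look alike from above, so prepare radial sections of both for transmission microscopy. Homogeneous, dense material is normal even if it overhangs a neighbor. A fragmented or sidelined plate under a protruding apex supports pathology. Confocal labeling can back this up if microtubules occupy central gaps in actin and spectrin, but validate that sign in your controls, as it is established only through two months.

Then report affected cells over cells examined, separately for plates and bundles, and plot both against amplitude loss at the matching frequency.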